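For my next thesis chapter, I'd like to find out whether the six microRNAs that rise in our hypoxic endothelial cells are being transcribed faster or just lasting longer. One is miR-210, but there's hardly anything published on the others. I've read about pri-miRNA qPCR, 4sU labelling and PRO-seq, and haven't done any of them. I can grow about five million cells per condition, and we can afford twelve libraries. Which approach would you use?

I'd start with pri-miRNA qPCR, then spend the libraries on PRO-seq. First, check the five unfamiliar miRNAs in MirGeneDB and inspect their reads for precise 5′ ends and matches to tRNA or rRNA. If they're fragments of other RNAs, you'd be measuring transcription at the wrong loci. Also search their mature sequences against T2T-CHM13, since a few miRNAs match ribosomal DNA spacers largely missing from older assemblies. Whether those repeats supply the mature RNA is disputed, so check any match by comparing locus-specific precursor reads, with rDNA filters off.

Sample at 0, 2, 4, 8, 24 and 48 hours in three independent cultures, with matched normoxic controls. One six-well plate well per sample should suffice. Use DNase-treated, random-primed RNA, primers flanking each hairpin and no-RT controls. Measure the mature forms alongside, with miR-210 as your transcriptional positive control.

An earlier rise in pri-miRNA suggests faster transcription, but slower Drosha processing also raises it. PRO-seq separates these by measuring engaged polymerase, without needing known promoters. I'd run normoxia and hypoxia at two times in triplicate. Five million cells per library is workable, but use low-input qPRO-seq if that must cover all replicates. Add spike-in nuclei and harvest quickly on ice to limit reoxygenation.

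If a mature miRNA rises without increased transcription at its source, either processing or stability has changed. That's when 4sU is better, because a pulse-chase measures decay directly. However, many miRNAs last for days, so twelve libraries would give a thin time course. I'd follow up those candidates by qPCR of captured 4sU RNA, correcting for cell division, since slower growth alone lets stable miRNAs accumulate.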